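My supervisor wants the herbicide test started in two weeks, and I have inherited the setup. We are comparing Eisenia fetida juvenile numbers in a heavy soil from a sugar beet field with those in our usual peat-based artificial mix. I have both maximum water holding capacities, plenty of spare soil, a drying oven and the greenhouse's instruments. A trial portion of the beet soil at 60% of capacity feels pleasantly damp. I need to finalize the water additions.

Feeling damp tells me little about how hard that soil holds its water. At 60%, something this fine might be around −1,600 hPa, whereas the artificial mix at 55% should be near −40 hPa, or pF 1.6. I could end up blaming the herbicide for thirst. Matric potential is what I must match.

I have no retention curves, so I'll borrow a greenhouse tensiometer. First I'll read the artificial mix at 55%, packed as for the test. Then I'll prepare beet soil at 75%, with further pots on either side, cover them, and read them after two days. I'll adjust until the readings agree and oven-dry a sample to fix the gravimetric target. Exceeding the guideline's 60% is expected, and I'll record why.

Each vessel then needs dry mass × (target − current gravimetric content), herbicide solution included. I'll mix in the dose first and pour on the rest afterwards, since stirring wet soil compacts it. Moisture must stay within 10% of target. Experience with this setting is narrow, so I'll compare the controls' breeding too.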